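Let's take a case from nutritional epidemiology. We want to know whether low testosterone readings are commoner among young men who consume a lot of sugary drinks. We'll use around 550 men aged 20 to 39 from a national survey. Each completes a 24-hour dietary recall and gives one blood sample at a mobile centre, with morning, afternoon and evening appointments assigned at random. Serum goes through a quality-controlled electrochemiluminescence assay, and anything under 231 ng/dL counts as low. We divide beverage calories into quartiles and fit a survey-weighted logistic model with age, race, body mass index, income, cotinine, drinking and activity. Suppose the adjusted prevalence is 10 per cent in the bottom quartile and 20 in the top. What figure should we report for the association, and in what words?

If this result proved misleading despite perfect assay controls, I would look first at the blood draw, since those controls can't see a man's state when he was sampled. Testosterone in young men falls by roughly 20 to 30 per cent from morning to evening, pushing some below 231 ng/dL. To manufacture a doubling, though, heavy consumers would have to be strongly concentrated in late sessions. Random appointments make that unlikely. Timing should raise the number of low readings in every quartile and probably blur the association somewhat.

I also wonder about recent drinks, because a large sugar load can lower testosterone for a few hours, and heavy consumers are likelier to have had one. That could contribute among men who weren't fasting, and fasting times would help me check. Those readings would still be low, however, so this limits claims about lasting deficiency without invalidating the comparison we asked for.

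Finally, I could misread the model. Logistic regression gives an odds ratio, here about (20/80)/(10/90), or 2.25, which slightly overstates how much commoner the outcome is. The adjusted prevalences give that figure directly.

I would report an adjusted prevalence ratio of 2.0, with its survey-based confidence interval: “Low testosterone readings, below 231 ng/dL in a single sample, were twice as common in the highest quartile of sugary drink intake as in the lowest, at 20 versus 10 per cent after adjustment, a difference of 10 percentage points.” This describes a cross-sectional association and establishes neither causation nor clinical hypogonadism.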